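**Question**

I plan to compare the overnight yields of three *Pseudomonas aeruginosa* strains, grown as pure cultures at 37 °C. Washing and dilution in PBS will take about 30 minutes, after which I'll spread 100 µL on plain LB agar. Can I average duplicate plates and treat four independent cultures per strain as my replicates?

**Best answer**

Replication can't remove a bias, so first consider that spell in buffer. Cells carry earlier conditions into a measurement: human cells raised on abundant glucose can show almost no peroxide-induced linking of the protein p53, even when moved to buffer for the test.

In your species, half an hour in PBS can depress counts on LB containing triclosan, by different amounts in different strains. That would distort a yield comparison. However, the loss needs both the buffer and the triclosan, and your plates have none. PBS alone doesn't measurably lower counts.

So keep your diluent and agar. Average the duplicates, convert to CFU/mL, and compare log counts with four replicates per strain.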